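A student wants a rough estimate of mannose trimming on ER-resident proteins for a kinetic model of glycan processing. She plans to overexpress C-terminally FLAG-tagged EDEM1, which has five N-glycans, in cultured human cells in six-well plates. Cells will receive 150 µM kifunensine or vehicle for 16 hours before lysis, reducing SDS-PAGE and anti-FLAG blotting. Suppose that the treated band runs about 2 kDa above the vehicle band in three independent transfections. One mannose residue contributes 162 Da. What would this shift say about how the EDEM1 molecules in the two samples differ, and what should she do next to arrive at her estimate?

The tempting calculation divides 2 kDa by 162 Da to obtain about twelve mannoses per molecule, or roughly 2.5 per glycan. That is chemically plausible, since kifunensine preserves Man9 and ER trimming can reach Man5 to Man7. However, it assumes that both bands carry the same polypeptide and the same number of glycans, and that mobility reports carbohydrate mass faithfully.

Glycan number is a real concern. One entire high-mannose glycan weighs about 1.9 kDa, so a single additional occupied site would fit equally well. Kifunensine does not directly alter glycan transfer, but it slows glycoprotein degradation and could change which forms accumulate. The same applies to the polypeptide: EDEM1 can retain or lose its signal sequence, a difference of a few kilodaltons that a C-terminal tag cannot distinguish. Removing the glycans would expose a polypeptide difference, but would erase differences in occupancy and trimming alike.

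The conversion to mass is weaker still. Glycans bind SDS poorly and alter drag, so apparent kilodaltons are not actual kilodaltons, and the shift is only a few percent of this protein's size. Three transfections establish reproducibility without removing that bias. Residual protein made before treatment is less troubling, given sixteen hours and EDEM1's rapid turnover.

Measuring the glycans themselves avoids these ambiguities. Released glycans from an immunoprecipitate could come from EDEM1's binding partners, whereas glycopeptides identify their source. Even then, an overexpressed mannosidase may not represent other residents, and one endpoint supplies no rate.

The shift probably reflects greater mannose retention with kifunensine, but does not establish twelve residues per molecule. She should scale up, FLAG-purify EDEM1 from both conditions and measure site-specific glycan compositions by glycopeptide mass spectrometry, taking the difference in mean mannoses per glycan. That figure should enter the model as an approximate extent of trimming for overexpressed EDEM1, rather than a rate.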